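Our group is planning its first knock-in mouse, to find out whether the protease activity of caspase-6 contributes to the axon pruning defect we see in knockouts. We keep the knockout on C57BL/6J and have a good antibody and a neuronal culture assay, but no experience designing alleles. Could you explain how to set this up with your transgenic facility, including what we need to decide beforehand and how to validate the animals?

I'd ask for a constitutive catalytic cysteine to alanine knock-in, made by CRISPR directly in C57BL/6J zygotes. Allow roughly a year to reach experimental cohorts. A conditional allele is only worthwhile if you need cell specificity.

1. Confirm the residue by alignment with human Cys163, since mouse numbering differs. Compare WT and mutant in knockout neurons first to check stability and preview the result. Include a version inactivated another way, such as mutating the linker aspartates cleaved during activation, because even a stable cysteine mutant could fail through altered conformation or partner binding. If only the uncleavable mutant rescues at matched levels, check it for residual activity. If it is inactive, catalysis is probably dispensable, so reconsider the allele before ordering.
2. Give the facility the transcript and substitution, and agree on animal approvals, cost and genotyping. They will typically use Cas9 protein, a guide cutting within about 10 bases and an oligo donor. Request silent changes that block recutting and aid genotyping, and skip the tag.
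3. Cross founders, which are often mosaic, to C57BL/6J. Sequence across the locus in offspring, check donor copy number and linked off-target sites, and backcross two independent lines twice.
4. Verify normal brain protein levels and loss of activity, using lamin A cleavage after an apoptotic stimulus. Peptide substrates also report other caspases, and processing bands may change because self-cleavage is lost.
5. Score pruning blind in WT, heterozygous and homozygous littermates alongside knockouts, powering the study from your knockout data with animals as replicates. Heterozygotes can reveal dominant negative effects.

Normal pruning points to a noncatalytic role. A knockout-like defect despite normal protein fits a need for protease activity without proving it, and is more convincing if both mutants failed in culture.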